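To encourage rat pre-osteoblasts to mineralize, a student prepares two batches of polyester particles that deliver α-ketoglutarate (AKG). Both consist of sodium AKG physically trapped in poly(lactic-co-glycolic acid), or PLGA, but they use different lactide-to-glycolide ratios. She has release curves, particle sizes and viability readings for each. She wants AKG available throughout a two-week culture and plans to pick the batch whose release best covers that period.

**When can choosing for slow release backfire?**

It can when AKG is polymerized with a diol, which hydrolysis then frees alongside it. Particles built from hydrophobic 1,10-decanediol can suppress differentiation, while those built from better-tolerated 1,8-octanediol promote it.

**Does that concern apply here?**

No. Her AKG is an entrapped salt, and PLGA breaks down into lactic and glycolic acids. There is no diol comonomer to choose.

**How should she proceed?**

She should pick by release curve as planned, provided viability is acceptable, then compare alkaline phosphatase and mineralization with untreated and empty-particle controls.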